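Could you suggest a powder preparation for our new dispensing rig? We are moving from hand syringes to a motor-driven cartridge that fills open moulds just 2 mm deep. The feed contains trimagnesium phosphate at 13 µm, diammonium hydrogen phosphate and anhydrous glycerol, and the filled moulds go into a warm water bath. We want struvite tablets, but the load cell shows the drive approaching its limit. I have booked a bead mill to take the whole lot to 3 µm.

Mill only a quarter, dry it, and blend it back at unchanged salt and glycerol contents. Mixed sizes should lower the load, whereas fines alone can raise it.

Milling everything can also replace nearly all your struvite with the less hydrated dittmarite, without improving conversion. Fines apparently hinder bath water from entering, and shallow moulds are no guarantee against this.

The evidence comes from one recipe, so compare coarse and blended feeds on your rig. Measure steady dispensing force, quantify phases by diffraction on days three and seven, and use the fewest fines that dispense acceptably.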